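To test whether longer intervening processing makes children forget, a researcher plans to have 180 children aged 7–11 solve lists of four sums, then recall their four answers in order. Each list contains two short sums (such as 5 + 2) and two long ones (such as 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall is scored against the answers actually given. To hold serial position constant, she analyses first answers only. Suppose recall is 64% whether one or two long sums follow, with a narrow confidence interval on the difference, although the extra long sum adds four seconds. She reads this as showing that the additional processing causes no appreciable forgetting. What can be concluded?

Several possible problems are already covered. Scoring against the answers actually given separates forgetting from arithmetic errors, and matching values prevents one condition from having easier numbers to remember. Recall of 64% is clear of floor and ceiling, and the narrow interval means that a large difference between these conditions has not simply been missed.

But consider which lists end up in each condition. Every list has exactly two short and two long sums. If two long sums follow the first answer, that answer must have come from a short sum. If only one follows, it must have come from a long sum. She is therefore comparing a short sum's answer held through more processing with a long sum's answer held through less. Counterbalancing cannot separate these, because the link holds in all six orders.

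That would be harmless if answers to both kinds of sum were equally memorable, but there is good reason to doubt it. Solving 4 + 3 − 2 + 1 produces 7 and 5 on the way to 6, and those running totals, along with the extra operands, can compete with the answer at recall. Solving 5 + 2 produces no intermediate totals. If coming from a long sum cost, say, eight percentage points, and the extra four seconds of later processing also cost eight, recall would be identical despite real forgetting. The data do not show that this cancellation happened, but they fit it just as well as they fit her reading.

Could the other positions settle it? Among second answers, she could hold the sum's own length constant, but more long sums afterwards would then mean fewer beforehand. With the list's composition fixed, what follows an answer is always tied to what produced or preceded it.

So you can conclude that first-answer recall is about the same in these two arrangements, but not that the additional processing causes no appreciable forgetting. To test that, she should drop the two-short, two-long constraint and vary the number of later long sums independently of the first sum's length, comparing first answers that came from the same kind of sum.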